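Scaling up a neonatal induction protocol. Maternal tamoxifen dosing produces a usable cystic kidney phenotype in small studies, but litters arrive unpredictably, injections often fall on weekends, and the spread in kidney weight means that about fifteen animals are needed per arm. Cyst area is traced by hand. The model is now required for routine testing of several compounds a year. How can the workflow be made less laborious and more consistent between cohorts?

Fix the induction day first, usually P1 or P2, checking births daily and never postponing weekend injections. With a single maternal dose, slipping a day or two can sharply reduce kidney deletion and cyst burden. Pair breeders in batches for one or two nights, timed so that births about 19 days later put injections midweek.

The window may differ in your line, so measure target gene deletion for each candidate day with a calibrated recombined-junction assay. Pilot two or three doses, aiming for moderate disease. If litters still differ, dose pups directly by weight, since delivery through milk is uneven. Cutting the standard deviation by 30% would roughly halve group size.

Cull to similar litter sizes, randomize within litters, and test several compounds against shared vehicle and positive controls.

Use kidney weight relative to body weight as the primary endpoint, accounting for litter and sex. Replace tracing with a QuPath classifier validated against your existing outlines. If variation remains high and treatment starts late enough, stratify by baseline ultrasound kidney volume.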